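Would you trust a band because it lands where you predicted? Neuroscientists who measure secreted amyloid precursor protein can be caught that way. The uncut protein binds the same antibody and migrates almost identically, so it gets counted as secreted.

People hunting for DNA that cleaves itself face something similar. Intact strands, folded up by salt, can keep pace with the shorter product and masquerade as catalysts. Each gel merges two different things.

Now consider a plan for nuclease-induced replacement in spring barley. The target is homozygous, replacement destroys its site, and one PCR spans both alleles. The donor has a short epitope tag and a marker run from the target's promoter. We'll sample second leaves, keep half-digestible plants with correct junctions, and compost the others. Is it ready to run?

Again we're letting mobility stand for identity, which overcounts whatever we hope for. Our uncut protein, our folded strand, is donor recombined through that promoter and integrated somewhere else. Add leaf changes that miss the germline, and we could keep a bench of plants with nothing useful to inherit.

A better gel won't help, so change the selection. Keep fully resistant plants with a junction first, even if it's oversized. The evidence is slight, but losing both sites probably marks cutting strong enough to give heritable replacement. Use half-digestible plants as reserves, and confirm each candidate by seeking replacement homozygotes among twelve selfed offspring.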